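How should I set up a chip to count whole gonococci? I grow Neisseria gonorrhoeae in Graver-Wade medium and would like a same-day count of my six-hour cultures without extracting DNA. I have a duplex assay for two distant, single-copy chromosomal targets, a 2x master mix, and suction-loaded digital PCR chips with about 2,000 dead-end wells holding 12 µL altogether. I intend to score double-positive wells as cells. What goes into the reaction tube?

Best answer: Everything except the bacteria. PCR reagents can lyse gonococci, and DNA released in the tube scatters among wells, so you lose cells and gain single positives. Adding cells last and hurrying only shortens that exposure. Confine them first, and a cell that bursts leaves both targets in one well.

1. Dilute in fresh Graver-Wade medium and load 2.5 µL, containing roughly 250 colony-forming units, to partly fill the wells.
2. Load 8 µL of cell-free PCR mix containing 5 µL of 2x master mix.
3. Seal immediately with oil and cycle, starting with 10 minutes at 95°C.

Mean cells per well is ln[q0/(qA × qB)], where qA and qB are the fractions negative for each target and q0 is the fraction negative for both. Multiply by the well count and dilution factor, then divide by the suspension volume in those wells.

Confirm that the second addition causes no washout, and compare a dilution series with plate counts. The gain over very rapid premixing is not established, so run a premixed sample alongside.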